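Magnetic beads coated with the ACSA-2 antibody are meant to pull astrocytes out of young mouse brain. I read that they also collect many cells of the myelin-forming lineage, probably because some bear the same antigen. Those cells' transcripts can then be attributed to astrocytes.

My other reading concerned a fluorescent reporter for zebrafish pacemaker cells. It also lights the heart's outer covering, whose cells pile up in one double mutant, so missing pacemaker tissue looks enlarged. Each label reports on a wider group than its name promises.

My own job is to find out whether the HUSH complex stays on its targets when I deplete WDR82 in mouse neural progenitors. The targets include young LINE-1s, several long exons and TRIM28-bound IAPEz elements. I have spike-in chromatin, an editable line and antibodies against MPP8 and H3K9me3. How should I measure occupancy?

Any single handle on the complex could catch other things that share it, and a perturbation could enlarge their share. MPP8 would be my reporter, and its TRIM28-associated pool the heart's covering. In embryonic stem cells, WDR82 loss raises MPP8 at IAPEz while HUSH falls. I only suspect this in progenitors, but it could make me report retention where there is loss.

Since MPP8 binds independently of HUSH, and I can't separate the pools as I could cells, I need a second measurement. I'll tag endogenous TASOR, the defining subunit, and profile both proteins with and without depletion. I'll map TRIM28, split the targets by its presence, and read HUSH occupancy from TASOR.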